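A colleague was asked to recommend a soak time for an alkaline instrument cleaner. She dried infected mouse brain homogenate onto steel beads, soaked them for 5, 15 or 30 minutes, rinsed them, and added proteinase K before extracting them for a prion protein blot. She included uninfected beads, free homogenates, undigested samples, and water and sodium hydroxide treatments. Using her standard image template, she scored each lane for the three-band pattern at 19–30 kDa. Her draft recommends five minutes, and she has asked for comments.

The recommendation cannot stand until the full blot has been rescored. Her template recognizes the shortened core produced in suspension, but she digested protein that was dried onto steel. There, resistant protein can remain at 25–35 kDa and merely lose intensity. Her scoring could thus label a contaminated lane clean and make the soak too short.

She should first verify that uninfected beads give a solid signal without enzyme and none with it. If they retain bands, she needs to titrate the enzyme and repeat. Water-treated infected beads should show signal both before and after digestion. Among the digested homogenates, the uninfected one should be blank and the infected one shifted.

With those controls satisfied, every surviving prion protein band counts as residue, including those level with the undigested bands. She should compare each soak with the water and sodium hydroxide lanes and take forward the shortest that leaves neither pattern, if any does.

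Unshifted survival has limited documentation, and her water control will show whether it occurs here. Any claim that the chosen soak eliminates infectivity requires a bioassay.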